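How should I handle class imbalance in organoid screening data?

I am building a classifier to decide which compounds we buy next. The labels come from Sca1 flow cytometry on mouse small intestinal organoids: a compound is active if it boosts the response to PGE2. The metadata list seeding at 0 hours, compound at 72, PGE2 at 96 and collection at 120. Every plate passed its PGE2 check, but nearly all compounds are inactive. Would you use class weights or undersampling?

Best answer: Sca1 enhancement data depend on the culture's age at dosing. Freshly seeded organoids turn on YAP, which drives revival cells, for around 72 hours. Compounds that keep YAP going can boost PGE2 when added at 24 hours and do nothing at 72. Your plate check misses this because PGE2 alone succeeds either way. Some labels may therefore be systematically wrong, and reweighting would still teach the model to reject those compounds.

Relabel the inactives as "negative at 72 hours, early activity unknown." Ask for a rerun with compound at 24 hours, renewal with or without PGE2 at 48, and collection at 72. It needs vehicle and single-treatment wells of the same age, plus 500 µM melatonin to demonstrate detectable potentiation. Derive labels from (both − PGE2 only) − (compound only − vehicle) across biological replicates.

I can't predict how many labels will change, since the timing evidence concerns a single compound. Running a diverse subset on both schedules will give you an idea. Train on the early measurements, then address whatever imbalance remains.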